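Weeks after its gene is deleted, the amino acid transporter LAT4 is still present in mouse kidney, because long-lived tubule cells keep their existing protein. Testing early understates its role.

Likewise, a protein mutated to resist a plant virus protease can still be cut into normal-looking fragments, probably because the substitution creates another site one residue away. The mechanisms differ, but each supposedly abolished function carries on.

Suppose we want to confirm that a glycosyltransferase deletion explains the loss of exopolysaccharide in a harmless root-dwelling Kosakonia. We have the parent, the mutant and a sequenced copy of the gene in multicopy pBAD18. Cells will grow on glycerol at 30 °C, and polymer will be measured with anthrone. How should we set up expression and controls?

An uninduced promoter invites the same misplaced trust as the deleted gene or the altered cutting site. Its residual output could make enough enzyme to turn an intended negative control positive, and real rescue would be dismissed as background.

In this case, do not try to remove the residue. With one putative Erwinia glycosyltransferase, leakage gives full rescue, while 0.2% arabinose leaves production as low as the mutant's. That suppression is unexplained and needs checking for in other species.

1. Put the gene and the empty vector separately into parent and mutant.
2. Split arabinose-free starters into glucose-free medium with zero or 0.2% arabinose.
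3. Measure polymer per unit cell density at matched growth phase.
4. Score uninduced rescue as a primary result, against both empty-vector strains.
5. If inducing the gene impairs the parent's production or growth, disregard failed rescue at that dose.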